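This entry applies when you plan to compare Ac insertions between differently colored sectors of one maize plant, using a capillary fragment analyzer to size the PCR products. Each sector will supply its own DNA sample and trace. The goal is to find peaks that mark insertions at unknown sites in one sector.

1. Omit ligation and nesting, because true Ac junctions amplify without them.
2. Combine DNA, an outward Ac primer and a walker ending in ten degenerate bases plus a six-base palindrome. Give both the same 19-base tail for reamplification.
3. Anneal at 72°C for 20 cycles to copy flanks linearly, then at 55–65°C for one to three to admit the walker.
4. Dilute 25-fold and run 23–29 tail-primer cycles to build signal.
5. Check new primers singly to expose background. When only the pair gives peaks, confirm a few junctions by cloning and sequencing, then compare sectors.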